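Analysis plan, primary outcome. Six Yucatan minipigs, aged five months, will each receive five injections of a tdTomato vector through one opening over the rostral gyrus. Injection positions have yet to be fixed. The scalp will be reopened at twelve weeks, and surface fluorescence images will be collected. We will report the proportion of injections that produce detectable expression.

Injections will be placed toward the midline, clear of the sagittal sinus and cortical vessels, and mapped against those vessels. Limited observation shows that lateral sites end up beneath bone over this interval, while medial sites stay visible. Scoring images alone could therefore undercount expression.

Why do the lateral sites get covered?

That is unsettled. The growing skull may shift relative to the brain, or healing bone may narrow the hole.

Because no safe margin is known, we will locate every mapped site and score buried ones only after extending the hole and resecuring the window.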